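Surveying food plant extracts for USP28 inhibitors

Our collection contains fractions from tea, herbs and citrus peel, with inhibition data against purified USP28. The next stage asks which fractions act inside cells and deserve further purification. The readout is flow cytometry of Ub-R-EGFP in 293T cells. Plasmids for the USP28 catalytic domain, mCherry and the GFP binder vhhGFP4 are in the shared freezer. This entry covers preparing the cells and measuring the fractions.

1. Check rescue by free enzyme. Recruitment is unnecessary if the signal is already strong, although USP28 usually gives little.

2. Assemble nanobody-mCherry-USP28 using the R35Q mutant of vhhGFP4. This is the decisive choice. The original binds so tightly that a fusion can keep cells green without catalysis, causing you to throw away fractions containing potent inhibitors. Looser binding restores the need for enzyme activity. Numbering schemes differ, so look for the arginine directly preceding framework 2's conserved tryptophan.

3. Transfect that construct in parallel with catalytically dead and enzyme-free counterparts. Judge background from the dead fusion, which can be far brighter than the binder alone. If it approaches the active signal, subtraction cannot recover a usable window.

4. Remove expression differences from the comparison. Bin transfected cells by mCherry on a log scale, then fit the bins' mean EGFP against mean mCherry using a four-parameter logistic. Read off M, the mCherry needed to exceed an EGFP cutoff based on untransfected cells. Calculate M(reference)/M(test), so that needing twice the expression means half the activity.

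5. Select for a wide active-to-dead gap and strong fluorescence. E103Q is the alternative if background persists. Avoid the double mutant, which performs like free enzyme, and S33A or Y37A, which change too little.

6. Verify dimming with an established USP28 inhibitor. Until this works, a negative fraction tells you nothing.

7. Expose stable pools to serially diluted fractions for 16–24 hours. Divide EGFP by the untreated value and fit IC50 values in mass concentration, since these are mixtures.

8. Retest hits against similarly tethered USP7, and check viability and extract fluorescence, to catch nonspecific effects.

9. Interpret cautiously. Experience is limited to truncated USP7 and USP28 in this cell line, so spike an extract with the known inhibitor to check detection. This K48-dependent reporter does not test natural substrate recognition, and its rankings may differ from those with purified enzyme.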